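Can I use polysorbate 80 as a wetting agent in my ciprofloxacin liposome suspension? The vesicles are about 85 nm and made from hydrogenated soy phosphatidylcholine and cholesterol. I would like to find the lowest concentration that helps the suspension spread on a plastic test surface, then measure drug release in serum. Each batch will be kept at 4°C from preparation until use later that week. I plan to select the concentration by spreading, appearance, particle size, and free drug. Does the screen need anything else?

Go ahead with polysorbate 80 and the screen you describe. Surfactant choice needs an extra test when these liposomes are going to be frozen. In bench experience, polysorbate 80 leaves agglomerated lipid after thawing even with sucrose present. Polysorbate 20 and Brij 30 thaw clear, but release a burst of drug that mostly appears only after freeze-thaw. Your batches stay at 4°C throughout, so neither freeze-thaw agglomeration nor freeze-thaw leakage can occur, and a test-freeze would tell you nothing about how you will use them.

You can run the screen in the ordinary way.

1. Divide one batch into equal portions. Add your range of polysorbate 80 concentrations, and give one portion buffer alone. Keep the final drug and lipid concentrations the same in every tube.
2. Mix gently and allow the same equilibration time for each portion.
3. Place equal drops on the plastic and compare their spread after a fixed interval, using several drops per concentration.
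4. Inspect each suspension and measure its particle size against the buffer-only portion.
5. Separate free drug from the vesicles with your usual method, and express it as a percentage of total drug. This is a routine compatibility check for any additive that can enter a membrane.
6. Refrigerate the promising portions for your longest intended holding time, then repeat the appearance, size, and free-drug checks.
7. Run your serum release assay on those portions and the control, for example in 50% serum at 37°C, with samples at zero, thirty minutes, and any later times you need.

You also have no need to add sucrose as a cryoprotectant or to buy a different surfactant for its thawing behavior. Choose the lowest polysorbate 80 concentration that spreads well and meets your size and release requirements, and store the batches in the refrigerator as planned.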